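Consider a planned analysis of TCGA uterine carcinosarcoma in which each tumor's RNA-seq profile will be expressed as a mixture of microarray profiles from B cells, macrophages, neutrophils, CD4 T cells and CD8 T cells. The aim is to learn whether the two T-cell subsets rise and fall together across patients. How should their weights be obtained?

Ordinarily one trims the references' highest genes and minimizes Σ(observed − fitted)² with nonnegative weights. But genes extreme only in tumors escape trimming, and a tenfold residual counts a hundredfold.

Write the CD4 and CD8 references as m + d and m − d, where d is small because they are similar. For simplicity, take m and d as perpendicular, ignore other cells, and suppose both weights stay positive. An excess E in gene g then changes the weights by

ΔCD4 = (E/2)(m_g/‖m‖² + d_g/‖d‖²),

ΔCD8 = (E/2)(m_g/‖m‖² − d_g/‖d‖²).

Small d allows large, opposite shifts. Now assume these dominate variation between tumors. That step is likely rather than established, but it would explain the anticorrelation seen in this cancer.

It also suggests a procedure. When Pearson's r between the estimates is -0.3 or lower, identify each tumor's highest remaining signature gene, exclude their union from all tumors and references, and refit. Iterate until r > -0.3.

Improved accuracy does not follow, since excluded genes may carry real differences, and the stopping rule selects the last r, so it is no validation. Use the refit provisionally, verify that subset markers remain, and report the exclusions with the starting and ending correlations.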